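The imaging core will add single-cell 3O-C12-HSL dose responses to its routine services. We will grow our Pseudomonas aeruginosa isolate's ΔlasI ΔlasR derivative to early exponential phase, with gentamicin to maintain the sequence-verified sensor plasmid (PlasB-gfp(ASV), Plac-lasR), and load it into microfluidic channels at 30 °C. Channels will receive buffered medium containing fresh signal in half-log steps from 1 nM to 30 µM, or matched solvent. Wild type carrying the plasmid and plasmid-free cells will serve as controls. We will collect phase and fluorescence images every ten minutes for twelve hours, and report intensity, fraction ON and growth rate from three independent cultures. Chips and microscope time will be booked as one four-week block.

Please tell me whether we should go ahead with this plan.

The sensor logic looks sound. It has only been established on paper, though. Which control shows that the plasmid really replaces the deleted receptor? None does in advance. Wild type can glow using its chromosomal LasR, and sequencing confirms the construct without showing expression. Every dosed channel therefore depends on an untested Plac-lasR cassette.

Reasoning exposes that gap but cannot predict a failure. It has been found experimentally with this sensor that a lasR mutant carrying it can stay dark at saturating signal while a lasI mutant responds. Weak lac promoter activity is the suggested cause. The evidence is thin, and Plac works in other labs' constructs, so your isolate needs its own test.

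Do not book yet. Put the plasmid into a ΔlasI host with chromosomal lasR intact, and compare it with the double mutant after about six hours in solvent or 1 µM signal. Book once you see clear induction, using the lasR-intact host unless the double mutant also responds well.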